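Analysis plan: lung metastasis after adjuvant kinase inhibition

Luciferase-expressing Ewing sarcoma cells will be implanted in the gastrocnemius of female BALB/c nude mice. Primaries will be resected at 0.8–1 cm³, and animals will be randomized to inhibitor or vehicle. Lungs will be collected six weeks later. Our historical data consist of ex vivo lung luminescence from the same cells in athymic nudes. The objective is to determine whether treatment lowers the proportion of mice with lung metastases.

Luminescence detects a metastasis only once it is large enough, and lesion size can differ between nude strains with no evident difference in incidence. We anticipate almost no luminescent lungs in this host, so historical imaging rates will not determine enrollment.

**Primary endpoint.** A mouse is positive if evenly spaced H&E sections show any tumor focus. All lungs will be imaged and then sectioned regardless of signal. Ambiguous foci require a human tumor marker. Focus number and size will be reported separately.

**Sample size.** Assuming histological incidences of a = 0.50 and b = 0.20, with mean m, 80% power at two-sided 5% significance requires:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

This gives 39 evaluable mice per arm.

**Verification.** Support for these assumptions is limited and inconsistent across laboratories. About ten untreated mice will first be used to estimate local incidence and the proportion of histology-positive lungs that luminesce. Negative lungs will be recut, and section spacing will be reduced if additional foci emerge.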